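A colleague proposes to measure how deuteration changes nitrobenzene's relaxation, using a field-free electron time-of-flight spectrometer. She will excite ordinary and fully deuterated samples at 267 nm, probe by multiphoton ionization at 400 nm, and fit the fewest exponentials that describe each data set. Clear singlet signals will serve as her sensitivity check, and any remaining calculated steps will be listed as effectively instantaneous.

She should run broadband transient absorption on both samples, also at 267 nm, before listing anything as instantaneous. Her sensitivity check is insufficient. Multiphoton photoelectron imaging picks up nitrobenzene's singlets while missing a few-picosecond step that is plain in solution, and timing the electrons leaves the ionization process unchanged. A triplet whose preferred cation state is out of range would explain this, but that is still a hypothesis.

Suitable conditions are about 10 mM sample, an alkane and an alcohol as separate solvents, and a probe spanning 340–750 nm. She should compare the decay at 340–475 nm with the growth at 575–750 nm. Equal rates and unchanging profiles would favor an overlooked intermediate and justify calculating how it ionizes. Shifting or narrowing profiles would call for a cooling fit first. Isotope effects should be computed within each medium, since the surroundings alone can change lifetimes substantially.

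I would approve the femtosecond singlet measurements as written and make the full relaxation scheme conditional on the absorption work.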